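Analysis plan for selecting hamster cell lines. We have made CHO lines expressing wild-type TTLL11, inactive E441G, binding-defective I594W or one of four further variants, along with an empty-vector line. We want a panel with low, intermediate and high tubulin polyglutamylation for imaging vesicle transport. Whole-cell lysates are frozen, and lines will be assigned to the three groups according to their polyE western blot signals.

Band identities will be settled before any line is ranked, because polyE detects glutamate chains on any protein. In HEK293T cells, TTLL11 modifies an unidentified substrate between α- and β-tubulin, even when its microtubule binding is impaired. Counting that band could put a low line in the intermediate group. Empty-vector subtraction would not help, since the enzyme creates the signal. The evidence is qualitative and comes from another cell type, so we will establish the CHO pattern ourselves.

1. We will resolve lysates, loaded within the linear range, on 10% gels with 74:1 acrylamide:bis at pH 9, using SDS that separates tubulins.
2. We will locate α and β with their own antibodies on the polyE membrane.
3. We will inspect the wild-type and I594W lanes for bands matching neither subunit and record these separately.
4. For each verified subunit, we will calculate R as polyE divided by total tubulin.

Lines will be ranked by (R_variant − R_empty)/(R_wild-type − R_empty), with enzyme expression reported alongside. Samples with overlapping bands will be rerun for longer before assignment.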